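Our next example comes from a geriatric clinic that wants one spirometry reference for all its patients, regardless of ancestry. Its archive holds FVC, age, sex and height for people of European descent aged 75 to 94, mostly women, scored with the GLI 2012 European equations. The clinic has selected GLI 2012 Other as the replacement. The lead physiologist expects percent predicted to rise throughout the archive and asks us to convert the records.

Before agreeing, ask how the replacement was built. A combined reference can surprise us when it is refitted to pooled data with one constant weight per group. If the mix of groups changes with age, the fitted age curve can absorb that change and move outside the original predictions. That is the likely, though unconfirmed, reason why GLI 2023 predicts a higher FVC than the 2012 European equation after about 78 in women and 91 in men of average height. Under that switch, many of these patients would lose points.

But this clinic chose GLI 2012 Other. It averages the four 2012 groups and uses the very same age curve as they do. No new curve was fitted, so a changing mix has no way to pull the two references across each other. For each sex, the Other prediction is a fixed fraction of the European prediction, and that fraction is below one at every age and height. The physiologist is right, and the ordinary conversion will do.

Begin by calculating the European and Other FVC predictions for one woman in the archive. Divide the European value by the Other value to get the factor for women. Do the same for one man.

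Next, multiply every stored percent predicted by the factor for that patient's sex. Everyone gains, and a woman of 94 gains in the same proportion as a woman of 75.

Then check a few records directly, using 100 × measured FVC / Other prediction. Any disagreement beyond rounding points to a data or coding error. If the reports include z scores or lower limits of normal, regenerate those from the full equations, since our factor applies only to percent predicted.

Last, label the reports with the new reference, and tell the clinicians that the higher percentages come from a smaller denominator. The measured volumes are unchanged, and there is no crossover to search for.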